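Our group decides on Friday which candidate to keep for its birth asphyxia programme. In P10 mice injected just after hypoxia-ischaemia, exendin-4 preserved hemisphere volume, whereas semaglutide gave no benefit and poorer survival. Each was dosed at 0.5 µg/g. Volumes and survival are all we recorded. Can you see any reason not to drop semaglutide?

Dropping it now could discard a protective drug. Unlike exendin-4, semaglutide at that dose can keep injured pups hypoglycaemic for a day or more, probably offsetting its benefit. The evidence is slim, so check in your own injured animals, reading glucose in all groups before injection and 30 minutes, 2 hours and 24 hours afterwards. If it is low, start oral glucose at 2 mg/g and verify recovery. Decide after comparing vehicle, the full dose and a single half dose, each supplemented and unsupplemented, on both volume and survival.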